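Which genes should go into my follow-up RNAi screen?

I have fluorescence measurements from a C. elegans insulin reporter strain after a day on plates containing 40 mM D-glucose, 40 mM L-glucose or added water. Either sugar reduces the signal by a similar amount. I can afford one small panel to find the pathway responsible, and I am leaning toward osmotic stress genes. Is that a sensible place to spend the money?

Matching drops can arise because both sugars raise osmolarity or because both act as glucose without being metabolized. L-glucose cannot separate those possibilities, so your panel might target the wrong process.

Before ordering, rerun your three conditions together with 40 mM sorbitol, and estimate each sugar's difference from sorbitol with a confidence interval. Choose osmotic stress genes if sorbitol reproduces the drop. If it stays near water and both sugars fall clearly below it, favor broader glucose response candidates. This comparison guides your choice, but it will not identify the pathway.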